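Can more data recover what a filter throws away? In glycopeptide mass spectrometry, FragPipe 22.0's default library export keeps only glycans listed in a reference database. Unlisted ones are identified and then discarded, however many runs are added.

Plant genomics gives the same answer. Short regulatory reading frames upstream of genes look like annotation errors when found fused to the main coding sequence. Rejecting all such candidates loses real regulators, because their genes also produce fused splice variants. Both filters fail on one class every time, so repetition only reproduces the gap.

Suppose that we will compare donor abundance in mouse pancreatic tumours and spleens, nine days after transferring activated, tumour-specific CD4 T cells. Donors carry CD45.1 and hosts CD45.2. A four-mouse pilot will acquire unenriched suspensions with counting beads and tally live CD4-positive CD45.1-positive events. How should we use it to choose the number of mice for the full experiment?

The calculation rests on a tally with a mandatory trait, and no sample size corrects for members that lack it. CD4 is the export filter here, and additional mice are the additional runs. If tumour donors lack CD4 more often than splenic donors, we would power the experiment for the wrong difference.

This remains a suspicion for pancreatic tumours. In melanoma lung metastases, however, many donors are CD4-negative within a week, and gating them out understates numbers and killing while overstating cytokine co-production. Therefore gate the pilot on CD45.1 first, using an untransferred tumour-bearing control. Find the CD4-negative fraction, f, in unstimulated samples from each tissue. Total donors equal the CD4-positive count divided by (1 − f). Calculate group size from those totals and their variation between mice.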